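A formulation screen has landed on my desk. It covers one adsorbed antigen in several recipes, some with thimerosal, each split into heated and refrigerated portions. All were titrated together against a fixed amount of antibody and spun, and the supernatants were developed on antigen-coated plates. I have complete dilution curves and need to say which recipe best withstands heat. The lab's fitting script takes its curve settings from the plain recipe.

What else reached those plates? Thimerosal doesn't pellet, and it can shrink the maximum signal and shift the slope, presumably through the coating or antibody, though that's unproven. Borrowing the plain recipe's shape could credit that missing signal to surviving antigen and scramble my ranking.

So each refrigerated portion becomes the standard for its own recipe. I'll fit and overlay their four-parameter logistic curves, then refit each heated partner with only the midpoint free, checking residuals. I'll rank on percent surviving, which is 100 × refrigerated midpoint concentration/heated midpoint concentration.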